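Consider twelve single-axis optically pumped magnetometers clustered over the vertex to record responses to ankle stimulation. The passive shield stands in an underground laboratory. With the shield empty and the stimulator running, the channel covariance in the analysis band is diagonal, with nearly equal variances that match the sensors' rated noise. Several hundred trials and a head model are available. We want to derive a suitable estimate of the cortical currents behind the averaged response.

Each sensor measures the field along its own axis, so the data are

y = Lj + Nb + e,

where L is the lead field, j the cortical currents, N the 12 × 3 matrix of unit orientations, b any uniform interference and e the sensor noise, with variance σ².

Homogeneous field correction multiplies by M = I − N pinv(N). Since MN = 0, this leaves My = MLj + Me. Over a small cluster, perhaps half the brain signal's amplitude disappears as well. That trade can pay when Nb dominates the noise, as it may in small passive shields.

Interference with covariance B would make the empty-shield covariance NBNᵀ + σ²I, correlating the channels. Here it is simply σ²I, so b is negligible. For a source with lead field l, the best attainable SNR against this noise is proportional to ‖l‖/σ before projection and ‖Ml‖/σ afterwards. Because ‖Ml‖ ≤ ‖l‖, projection cannot improve it.

We therefore use the ordinary minimum-norm estimate,

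ĵ = Lᵀ(LLᵀ + λC)⁻¹y,

with regularisation parameter λ and the full-rank baseline covariance C.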